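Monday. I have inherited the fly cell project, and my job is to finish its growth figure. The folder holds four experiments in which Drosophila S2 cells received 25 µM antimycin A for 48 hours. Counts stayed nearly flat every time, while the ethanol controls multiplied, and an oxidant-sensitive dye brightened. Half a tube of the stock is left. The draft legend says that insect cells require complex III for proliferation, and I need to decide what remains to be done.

My first instinct is to run a fifth repeat, but all four seem to trace back to that tube. Another would reproduce whatever is peculiar to it. Antimycin comes from fermentation as a mixture, and at this dose it may do more than block its target. The dye cannot settle that, since a lot that spares growth could also cause oxidative stress.

So the real job is a comparison of lots. I will save the remaining stock, find its lot number, and order two different lots, including one from another supplier. Every experiment will carry all three over a dose range, with ethanol controls and the same serum batch. I will check oxygen consumption early and late, count cells, and measure EdU. Each lot gets its own doublings, log2(final count/initial count), compared with vehicle.

If all three stop growth wherever they stop respiration, the legend can stay, preferably backed by myxothiazol. If even one keeps respiration blocked while the cells divide, I must rewrite it.

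I only know of this discrepancy in rat H9c2 cells. S2 cells might really be sensitive, and this comparison will tell me.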